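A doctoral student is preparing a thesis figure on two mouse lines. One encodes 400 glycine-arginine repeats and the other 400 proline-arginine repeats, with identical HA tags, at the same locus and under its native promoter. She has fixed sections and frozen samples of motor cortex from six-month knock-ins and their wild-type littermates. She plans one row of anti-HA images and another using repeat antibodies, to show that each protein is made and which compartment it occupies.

**Question 1. What should she expect the images to show?**

PolyGR should appear in neuronal cytoplasm, but polyPR sections will probably resemble wild type in both rows. Short, overexpressed polyPR is nuclear and stainable, yet long polyPR from an endogenous promoter can be present without staining. Both antibodies require enough accessible epitope in fixed tissue, so a second negative does not independently establish absence.

**Question 2. How should she establish that each protein is made?**

She should begin with quantitative RT-PCR on shared sequence. One primer spans an upstream exon junction and the other sits in the tag, which avoids the repeat and excludes the wild-type allele. ΔCt is target Ct minus housekeeping Ct. Subtracting the polyGR line's mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt).

RNA does not prove protein, so the key test uses denatured lysate. She homogenizes unfixed cortex in RIPA buffer with 2% SDS, sonicates it, centrifuges at 13,000g for 20 minutes at room temperature, and retains the supernatant. She then runs a sensitive sandwich immunoassay, such as electrochemiluminescence, for each repeat. Wild type supplies the background and the other line tests specificity. Comparing PR with GR abundance would require calibration.

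**Question 3. How should she stain and report the tissue?**

She pilots both stains, using polyGR tissue to validate anti-HA and, ideally, tissue containing known polyPR aggregates to validate anti-PR. She quantifies compartments only where signal exceeds wild type.

If lysate is positive and sections are negative, she presents the images beside the RNA and immunoassay data, concludes that polyPR is expressed with unknown localization, and carries on phenotyping. If lysate is negative too, she examines assay sensitivity and repeat integrity.

Her pilot matters because the expectation derives from a single pair of lines. An unrecognized soluble conformation and lower protein abundance are both possible explanations, and there is no established staining remedy.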